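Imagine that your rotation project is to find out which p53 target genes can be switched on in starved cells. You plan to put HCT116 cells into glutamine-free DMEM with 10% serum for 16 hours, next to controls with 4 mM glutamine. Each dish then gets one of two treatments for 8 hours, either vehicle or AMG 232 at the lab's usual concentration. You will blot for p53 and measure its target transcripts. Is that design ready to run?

Yes, it is. Some of you will remember that a dose borrowed from complete medium can mislead you when glutamine is missing. That happens with RNA polymerase I inhibitors. Give deprived HCT116 cells 1 µM CX-5461, and pre-rRNA does not fall and p53 does not rise, although 10 µM brings about both. With that drug, you would want to see pre-rRNA before saying anything about a blocked pathway.

But look at what is going into these dishes. AMG 232 inhibits MDM2 directly. The failure I just described lies upstream of MDM2, and inhibiting MDM2 still stabilises p53 in glutamine-deprived cells. Your experiment never relies on a signal travelling from the nucleolus, so you have no reason to add a pre-rRNA assay or increase the concentration.

Analyse it as you would any drug treatment in two media. Normalise your blots and transcripts, compare each treated sample with the vehicle from its own medium, and ask which genes respond in each. Go ahead with your usual dose of AMG 232.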